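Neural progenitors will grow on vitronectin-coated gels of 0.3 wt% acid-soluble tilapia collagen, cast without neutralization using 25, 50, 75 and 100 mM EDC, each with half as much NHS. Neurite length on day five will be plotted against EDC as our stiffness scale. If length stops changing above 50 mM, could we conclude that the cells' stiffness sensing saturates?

Review: The horizontal axis reports an ingredient, while the claim concerns a property. Whenever one substitutes for the other, a bend in the material's response can pass for a bend in the biology. With NHS at half the EDC concentration, this collagen does not stiffen linearly, for unknown reasons. Your upper gels might be mechanically similar, and you would credit the cells with a limit that belongs to the substrate.

The conclusion would not follow. Hold NHS:EDC at 0.1, where stiffness climbs steadily before levelling off, and continue to omit neutralizing buffer. Cast at 22, 50 and 100 mM EDC, expecting roughly 150, 780 and 1,500 Pa. Confirm these by rheometry, interpolate any further doses between neighbouring points, and plot neurite length against modulus.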